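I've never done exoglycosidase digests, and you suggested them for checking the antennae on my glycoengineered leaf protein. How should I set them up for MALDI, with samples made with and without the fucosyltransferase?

1. Trypsinise about 50 µg of each protein, heat-inactivate, and release glycans with PNGase A, which tolerates plant core fucose. Remove peptides on C18.
2. Split each sample four ways: no enzyme, beta-N-acetylhexosaminidase that cleaves both GalNAc and GlcNAc, alpha-1,3/4-fucosidase, and both. For Lewis X antennae, substitute beta-galactosidase for hexosaminidase.
3. Incubate overnight at 37°C in 10 to 20 µl of 50 mM ammonium acetate, around pH 5, using the supplier's enzyme amounts.
4. Desalt on graphitised carbon, spot with DHB, and run in positive reflectron mode.

Look for losses of 203 Da (HexNAc), 146 (fucose) or 162 (galactose). Fucosylated antennae should resist trimming until fucosidase is added, while core fucose stays. The sample without fucosyltransferase is your digestion control and should trim without fucosidase.

If you want LDN-F, count fucosylated GlcNAc lacking GalNAc separately. This side product, notably of hybrid FucT9a, also resists hexosaminidase but is 203 Da lighter on the same core.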